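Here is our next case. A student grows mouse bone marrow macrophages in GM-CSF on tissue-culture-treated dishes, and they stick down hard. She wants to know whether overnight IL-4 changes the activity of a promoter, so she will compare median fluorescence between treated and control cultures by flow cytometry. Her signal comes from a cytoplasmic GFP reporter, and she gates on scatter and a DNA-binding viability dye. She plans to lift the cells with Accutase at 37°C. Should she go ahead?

Think about when a warm harvest gets you into trouble. The enzymes act on the outside of the cell, and on these macrophages warm digestion can weaken CD11b staining, probably by cutting the exposed protein. If that intensity were her readout, she would stop after ten minutes at room temperature and gently scrape off the rest.

Now, where is her signal? It is in the cytoplasm, behind an intact membrane, where the enzymes cannot reach it. None of her gates depends on a surface antibody either. What she needs from the harvest is plenty of living cells, and warm Accutase is a reasonable way to get them.

So yes, she goes ahead. She rinses with PBS free of calcium and magnesium, adds Accutase, and incubates at 37°C as planned. She collects the cells in cold medium with serum, gently scraping any that remain so that they are counted too. Then she spins at 300 × g for ten minutes, washes, and adds her dye. Finally, she gates on live single cells and compares median GFP between the IL-4 and control cultures.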